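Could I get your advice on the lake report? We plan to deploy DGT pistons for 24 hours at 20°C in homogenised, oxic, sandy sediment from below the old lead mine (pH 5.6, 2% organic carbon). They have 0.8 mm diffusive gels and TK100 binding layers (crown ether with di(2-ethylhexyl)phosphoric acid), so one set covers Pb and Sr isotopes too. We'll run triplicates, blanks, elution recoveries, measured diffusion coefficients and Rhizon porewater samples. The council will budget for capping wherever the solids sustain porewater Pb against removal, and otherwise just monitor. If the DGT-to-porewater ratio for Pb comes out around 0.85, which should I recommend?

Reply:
A ratio of 0.85 would normally indicate strong resupply. With that gel over 24 hours, porewater diffusion alone would give something nearer 0.1, so the question is whether anything could raise the ratio artificially.

Rhizon samples can include colloidal and organically bound Pb that DGT collects poorly, but that lowers the ratio. Competition from calcium for the binding layer would lower it too. Oxidation of sulfides during handling could release Pb, but your sediment is already oxic, and both measurements share the same homogenised material. None of these readily explains a falsely high result.

The binding layer is harder to dismiss. Di(2-ethylhexyl)phosphoric acid is a cation exchanger, and in its acid form it releases protons as it takes up metals, including calcium and magnesium, which will far outnumber Pb. Those protons can diffuse back into the sediment against the window. At pH 5.6 there is little bicarbonate to absorb them, and sand with 2% organic carbon offers only modest buffering. Lead sorption is steeply dependent on pH in this range, so a local fall of half a unit could raise dissolved Pb severalfold. The piston would then be sampling acidified sediment while the Rhizon samples the original, and weak resupply could look like 0.85. Blanks, recoveries and diffusion coefficients measured in solution would all look fine, because none involves Pb-bearing solids. The extra lead would still come from the sediment, but through acid leaching, whereas the council's criterion is release in response to removal.

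I would therefore add triplicate sodium-form Chelex pistons to the same deployment, with the same gel thickness, and base the recommendation on their ratio, keeping TK100 for the isotopes. Recommend capping if Chelex also shows sustained supply, and monitoring if it falls well short. Acidification is a plausible risk whose size I cannot predict without knowing the resin's conditioning, but I am fairly sure that 0.85 from TK100 alone is too ambiguous to justify the expense.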